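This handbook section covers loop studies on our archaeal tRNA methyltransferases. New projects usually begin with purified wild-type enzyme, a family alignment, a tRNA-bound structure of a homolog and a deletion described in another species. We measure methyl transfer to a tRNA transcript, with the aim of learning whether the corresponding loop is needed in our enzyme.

1. Mark tRNA contacts near both published endpoints, because losing one can explain an entire defect despite normal binding.
2. Delete only the disordered interior, sparing those contacts, to test the loop's body.
3. Build the published deletion with and without the suspect residue, to see whether it alone rescues activity.
4. Substitute alanine for that residue in intact enzyme, to test it separately.
5. Titrate everything against wild type over a thousandfold range, since single concentrations can hide differences.
6. Blame the hinge if only constructs lacking that residue are impaired, because the body is then dispensable in this assay.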